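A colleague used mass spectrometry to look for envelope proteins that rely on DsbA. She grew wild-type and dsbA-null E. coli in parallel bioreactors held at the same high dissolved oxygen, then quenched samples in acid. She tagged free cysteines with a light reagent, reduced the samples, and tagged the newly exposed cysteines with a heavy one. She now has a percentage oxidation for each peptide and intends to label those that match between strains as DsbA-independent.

That label needs another growth condition to support it. With plentiful oxygen, some DsbA substrates form disulfides without the enzyme, probably through air oxidation. If this takes minutes and a doubling takes an hour, most molecules are oxidized in both strains. Neither precise measurement nor matched reactors will prevent that.

She should grow both strains in completely filled, sealed 15 mL screw-cap tubes, with an aerated pair alongside. A thin inoculum lets most protein be made after oxygen falls. At OD600 0.4, or sooner if spare tubes show growth leveling off, she should open each tube and immediately add 1.8 mL to 200 µL of ice-cold 100% (w/v) trichloroacetic acid. After at least 20 minutes on ice, tagging proceeds as before.

Within each oxygen condition, she should divide wild-type oxidation by mutant oxidation and follow up reproducible ratios of at least 1.5. Evidence for the oxygen effect is limited, so she should confirm that mutant OmpA becomes much less oxidized in the tubes. Hits found only there may not need DsbA in air.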